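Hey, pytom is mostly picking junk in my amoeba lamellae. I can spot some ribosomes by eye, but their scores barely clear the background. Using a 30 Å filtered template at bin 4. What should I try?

With ribosomes visible by eye, I'd first suspect a template mismatch. Try these in order on one good tomogram.

1. Check that the template's contrast sign and voxel size match the tomogram, then run a mirrored copy. Clearly higher peaks mean a handedness mismatch.
2. Drop the 30 Å filter and let the template run to Nyquist, supplying defocus, dose and tilt angles. Search at about 7° or finer, with a soft mask just larger than the ribosome.
3. If membranes, ice or platinum score highest, enable spectral whitening and random-phase correction in pytom-match-pick, and mask out everything beyond the lamella.
4. If peaks stay weak, check tilt alignment and try roughly 8 to 10 Å voxels.

Failing that, average a few hundred handpicked ribosomes and use that as your template.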